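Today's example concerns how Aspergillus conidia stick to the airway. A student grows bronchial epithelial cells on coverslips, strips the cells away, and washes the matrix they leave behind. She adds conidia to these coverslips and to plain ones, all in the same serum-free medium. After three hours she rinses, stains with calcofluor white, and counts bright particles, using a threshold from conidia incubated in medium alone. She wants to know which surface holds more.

A hasty count would miss external conidia, or call them engulfed, if these coverslips carried living epithelium. In that setting, conidia can remain outside and still bind calcofluor poorly. A control grown alone, even for exactly the same time, would give you the wrong idea of how an external conidium looks. To measure uptake there, you would label the host membrane and locate each conidium in a confocal z-stack.

But look at how she prepared her coverslips. The cells were gone before the conidia arrived. There is no living epithelium to suppress the fungus, and there is no cell for it to enter. Her samples and her reference are all cell-free, with the same medium and incubation time, so the reference is a fair one.

She should therefore carry on. She applies one threshold to every image, counts conidia in randomly chosen fields, and divides by the area examined. With equal inocula, identical rinses, and independent repeats, the surface with more conidia per square millimeter is the one that holds them better.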